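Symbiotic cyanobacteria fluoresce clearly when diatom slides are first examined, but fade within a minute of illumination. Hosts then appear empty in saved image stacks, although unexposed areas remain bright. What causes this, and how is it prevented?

This is photobleaching. Intense excitation destroys the symbionts' phycoerythrin, which is why only illuminated areas fade. The hosts look empty because the signal is spent during searching, focusing and the early planes of the stack. The cure is to give each field less light before and during capture.

1. Find and focus on hosts in dim transmitted light, opening the fluorescence shutter only for acquisition. This usually helps most.

2. Reduce excitation to about 5 to 10% with the LED control or neutral density filters. Compensate with camera gain, 2 × 2 binning and a high numerical aperture objective, starting with exposures of 50 to 200 ms.

3. Capture phycoerythrin first, using green excitation around 530 to 550 nm and emission around 570 to 600 nm. Image chlorophyll afterwards and any DAPI last, since ultraviolet also bleaches the pigment.

4. Take fewer planes. Steps of 1 to 2 µm are usually enough to detect trichomes. Shutter the light between frames, ideally by camera triggering, and close the field diaphragm to spare neighbouring cells.

5. If fading persists, try an antifade mountant on a spare slide first, because glycerol-based media can alter phycoerythrin fluorescence. Store slides in the dark at −20 °C and image them promptly.

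To check the settings, take the same stack twice on a fresh host. If the symbiont loses less than about 10% of its brightness, you have enough margin. If it still fades too quickly, take a single image at the symbiont's focal plane, or score presence by eye immediately and photograph a separate subset.

Bleaching is permanent, so don't count hosts in the existing stacks as lacking symbionts. You can rescore the same slides using unexposed areas, working in one direction with gaps between fields.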